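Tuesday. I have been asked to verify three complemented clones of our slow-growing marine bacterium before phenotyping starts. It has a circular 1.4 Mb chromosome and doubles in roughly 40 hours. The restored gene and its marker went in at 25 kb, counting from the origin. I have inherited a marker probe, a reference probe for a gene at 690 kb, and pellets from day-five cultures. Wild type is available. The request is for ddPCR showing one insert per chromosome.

Those coordinates put the insert almost at the origin and the reference almost at the terminus. Any partly replicated chromosome will contribute extra insert.

My instinct is to dismiss that, because E. coli forks would finish this genome in minutes. But I do not know this organism's fork speed. One copy reads 2^[(C/τ)(x_reference − x_insert)], with C the replication time, τ the doubling time, and x the fractional distance from origin to terminus. If replication takes 24 of those 40 hours, I get about 1.5 and might discard a good clone. Older cultures could still be replicating, so waiting is no guarantee.

Here is my plan.

1. Above all, I will design a new reference in a single-copy gene within 10 kb of the insert. It must lie outside the homology arms and be absent from the vector.
2. I will duplex it with the marker, calculate λ = −ln(negative droplets/total droplets) for each channel, and report λ_insert/λ_neighbor.
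3. I will grow replicate wild-type cultures to the same stage and measure the native insertion site against that neighbor. I provisionally expect 1.0–1.2, with more scatter if DNA is scarce, but these controls will set my acceptance range.
4. I will measure neighbor/distant in wild type and every clone, using the inherited reference. Evidence on this bias in slow growers is thin, so I need my own figure.
5. I will divide any insert/distant result by neighbor/distant from the same extract. A fixed factor could fail if harvests differ.

Insert/neighbor near 1, with similarly raised neighbor/distant in clones and wild type, will support one copy. Anything reproducibly above baseline gets tested for backbone and extra insertions. Finally, I will confirm the structure by PCR across the whole locus or by sequencing.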